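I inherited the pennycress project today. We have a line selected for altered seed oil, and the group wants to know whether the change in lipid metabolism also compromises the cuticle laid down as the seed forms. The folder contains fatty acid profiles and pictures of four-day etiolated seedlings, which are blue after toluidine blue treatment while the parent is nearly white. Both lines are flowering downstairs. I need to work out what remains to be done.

Those pictures cannot tell me when the leak began, since the embryos might have been perfectly tight. I need to dissect some out, full-sized but not yet drying, and stain them.

Going too young is my main worry. Even healthy Arabidopsis embryos only start resisting dye near mid torpedo, despite looking covered earlier. I don't know the pennycress timing, so I'll stain successive parental ages first.

Then I'll compare plenty of undamaged embryos at matching stages, using one minute in 0.05% toluidine blue with 0.4% Tween 20 and five rinses. If both lines stay pale, I'll suspect failure later on.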